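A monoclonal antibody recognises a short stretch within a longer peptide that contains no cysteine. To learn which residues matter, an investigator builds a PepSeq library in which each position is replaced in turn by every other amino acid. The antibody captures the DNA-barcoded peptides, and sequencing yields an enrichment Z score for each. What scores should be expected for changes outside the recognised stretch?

Predicting wild-type scores throughout the flanks, or a gain from cysteine-linked dimers, would be a mistake. Expect a lone cysteine to reduce enrichment, however distant the epitope. Other flanking replacements can move scores substantially up or down, with no consistent trend by amino acid.

Estimate the penalty as the median of Z(variant) / Z(wild type) across flanking cysteine variants. Use the spread of the other flanking variants to judge how much context alone matters. The evidence covers few antibodies and the mechanism is untested, so check both quantities in each experiment.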